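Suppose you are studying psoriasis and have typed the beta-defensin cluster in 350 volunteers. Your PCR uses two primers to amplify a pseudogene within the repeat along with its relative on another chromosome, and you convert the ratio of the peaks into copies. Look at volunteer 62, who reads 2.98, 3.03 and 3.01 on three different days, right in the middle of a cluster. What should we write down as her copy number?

Write "3 detected, 4 not excluded". It is tempting to write simply three, but imagine that she has four copies and one carries a mutation that blocks a primer. Pseudogenes readily collect such changes. You would get exactly these readings, on any day you tried. She probably does have three, so don't raise her count on suspicion. Instead, probe several functional genes in the repeat by multiplex ligation-dependent probe amplification, or use about three ratio assays with separate primer sites and different references. When those agree, you can report a plain number.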